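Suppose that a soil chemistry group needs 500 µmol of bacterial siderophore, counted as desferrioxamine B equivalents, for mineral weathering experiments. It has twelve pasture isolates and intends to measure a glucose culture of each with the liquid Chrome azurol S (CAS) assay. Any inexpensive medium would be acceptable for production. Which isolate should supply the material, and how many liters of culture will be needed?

The volume is V = 500/T liters, where T is the titer in µM, so we can derive the procedure by asking where T comes from.

1. Siderophores remove iron from the blue CAS complex, lowering its absorbance at 630 nm. The signal is therefore S = (blank − sample)/blank.

2. Assume that S = kc, where c is the concentration assayed and k is the slope obtained with desferrioxamine B. This holds only within the standards' linear range. For a sample diluted D-fold, T = DS/k.

3. Phosphate interferes with S. However, cutting it from the medium can reduce T itself, by up to two-thirds at one-tenth phosphate in Rhodococcus erythropolis B7g, although assay and run differences could contribute to that gap. Other isolates cannot be assumed to escape. Start with about 70 mM phosphate and dilute after growth, taking D = 5 in water.

4. The subtraction requires matching backgrounds. Dilute the medium blank equally, prepare standards in that diluted medium, and confirm that it reads like water with CAS reagent. Take all readings once stable.

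5. T depends on the carbon source, sometimes by a factor of five, and the best source varies among strains. Glucose readings thus cannot be rescued by a common correction factor, and the best supplier might even look negative. This is the largest threat to the choice. Wash precultures three times in saline and inoculate M9-type medium without added iron, using 20 mM glucose and 30 mM succinate separately. Both supply 120 mM carbon. Include 5 mM benzoate cultures where feasible.

6. Production can start late or peak and fall, so measure on days 3, 5 and 9. Each isolate's score is its maximum T over substrates and days, with close scores tied.

Choose the top-scoring isolate, use the substrate and harvest day that gave its maximum, and budget 500/T liters plus an allowance for recovery losses.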